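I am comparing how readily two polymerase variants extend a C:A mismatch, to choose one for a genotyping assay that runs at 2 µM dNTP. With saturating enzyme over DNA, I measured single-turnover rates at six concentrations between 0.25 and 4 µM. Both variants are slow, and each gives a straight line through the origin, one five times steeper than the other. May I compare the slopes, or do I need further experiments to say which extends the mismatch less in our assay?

Comparing the slopes is the right analysis. Slow mismatch extension becomes hard to interpret when someone pushes nucleotide toward millimolar levels and reads the midpoint of the rate curve as an affinity. Up there, a weakly bound second nucleotide may speed incorporation and shift the midpoint well above the net Kd, which calls for a separate binding measurement.

Your measurements stop at 4 µM, remain proportional to concentration, and bracket the concentration you will use. Such a weak site would be essentially empty, and your question requires no midpoint or binding constant.

Fit each data set to kobs = slope × [dNTP] and report the slope as the efficiency of mismatch extension, with uncertainty from independent replicates. Multiply by 2 µM to obtain the rate in your assay, assuming the same buffer and temperature. A straight line cannot give the maximum rate and Km individually, so leave those out. The variant with the shallower line extends this mismatch five times more slowly under your conditions, and you can say so now.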